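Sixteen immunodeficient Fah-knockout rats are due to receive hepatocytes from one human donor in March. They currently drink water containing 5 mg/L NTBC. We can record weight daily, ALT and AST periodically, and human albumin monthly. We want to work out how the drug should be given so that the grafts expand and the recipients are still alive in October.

Graft growth requires repeated host injury. If each round is survived with probability p, survival through n rounds is roughly pⁿ. Even p = 0.95 leaves only about a third after twenty rounds, so rescue must almost never be late.

A weight trigger achieves that only if weight falls well before injury becomes lethal. In rats it does not reliably do so, and withdrawal kills in about ten days. We must therefore control the inputs, concentration and time.

Concentration sets the injury rate: 0.05 mg/L resembles withdrawal, 0.5 mg/L does little, and 0.2 mg/L injures substantially but still kills if continued.

Time must then be the longest repeatedly tolerable interval. Seven days injures more than five, while nine can kill about half.

Hence repeat **7 days at 0.2 mg/L and 4 at 5 mg/L** from day −7. Inject retrorsine (30 mg/kg intraperitoneally) on day −14 to suppress host regrowth, and deliver 2.5 million cells intraportally on day 0. Clinical signs may shorten injury phases, but nothing lengthens them.

These values have slender support, so verify survival, enzymes, and fibrosis in untransplanted colony mates first.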